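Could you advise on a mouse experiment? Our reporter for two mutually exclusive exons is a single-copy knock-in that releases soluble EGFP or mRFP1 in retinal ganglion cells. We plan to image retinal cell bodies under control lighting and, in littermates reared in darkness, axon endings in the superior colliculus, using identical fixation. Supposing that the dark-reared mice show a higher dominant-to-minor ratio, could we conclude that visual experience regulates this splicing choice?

Variable reporter dosage would be most people's first objection, but your single-copy knock-in removes differences in copy number.

What concerns me is that each condition is observed at its own location. In any such design, an effect of location and an effect of treatment produce the same data, and more replicates can't separate them. You would be relying on a diffusible signal reading the same everywhere.

That assumption fails in larval fly motor neurons, where reporters of mutually exclusive exons favor the dominant one more in terminals than in somata. The explanation is unknown and the evidence is limited to one gene, so I can only suspect it in mice. Still, it would produce exactly your supposed result with no contribution from darkness, so you couldn't draw that conclusion.

Collect retina and colliculus from both groups, and compare somata with somata and endings with endings. Add a matched reporter with the colors reversed, and calibrate each tissue separately. For exons A and B, multiply red/green from the B-red version by green/red from the B-green version, and take the square root to obtain B:A.

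Within control mice, also run a two-sided test of terminal against somatic B/A for each version. A color artifact should flip direction between versions, whereas an exon-linked shift should not. Attribute a change to rearing only if it appears within one compartment and follows the exon in both reporters.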